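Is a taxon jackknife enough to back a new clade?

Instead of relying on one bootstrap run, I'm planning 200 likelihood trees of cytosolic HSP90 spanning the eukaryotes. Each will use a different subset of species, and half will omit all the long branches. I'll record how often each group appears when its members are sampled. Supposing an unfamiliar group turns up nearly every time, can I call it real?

Not on that basis, as every replicate reuses the same protein. Slowly evolving sequences are known to form surprising, well-supported clades in deep RPB1 trees, and these survive long-branch removal. Watch for that in HSP90 too, since a stable group might reflect similar rates without close kinship.

Spend the effort on other genes. See whether the group returns where its members aren't especially slow, and whether they share derived indels or intron positions there. If that backs it up, accept it. If not, write "unresolved by HSP90", whatever the jackknife frequency.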